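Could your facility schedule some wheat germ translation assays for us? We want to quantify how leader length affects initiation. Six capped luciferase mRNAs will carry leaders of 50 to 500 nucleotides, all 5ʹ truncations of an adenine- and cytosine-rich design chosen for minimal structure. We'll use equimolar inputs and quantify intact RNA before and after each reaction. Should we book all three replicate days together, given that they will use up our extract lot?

Unequal RNA survival is the familiar hazard in extracts, and your measurements of intact RNA will cover it. The booking depends more on the fact that every increase in size also supplies more of a deliberately lopsided material. Short patterns recur frequently in such material, and if one has an effect, it follows size faithfully through every replicate.

In your leaders, the patterns to consider are cytosine-rich motifs, which designs that avoid pairing can enrich. Some are reported to repress initiation in budding yeast, and their accumulation probably exaggerates length dependence there. Whether wheat germ responds to them is an open question to us. If it does, you could spend the entire lot obtaining a precise overestimate, further complicated by six different cap ends.

Please book a small pilot first, to find out whether motif number is masquerading as length. Count the motifs in your six leaders. Then prepare two independently designed 500-nucleotide leaders that exclude them, matching the original's first 45 nucleotides, start context and low pairing. Keep adenine tracts comparable as well. Separating all cytosines removes both suspect motifs, although that shortcut is untested. Run these beside the original in one session. If the motifs matter in this extract, both replacements should translate better. Rely on that direct comparison, since the roughly twofold length cost in yeast may not transfer. Then book the three replicate days for a series with fixed ends and length added internally, using a motif-free parent unless the pilot shows no difference.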